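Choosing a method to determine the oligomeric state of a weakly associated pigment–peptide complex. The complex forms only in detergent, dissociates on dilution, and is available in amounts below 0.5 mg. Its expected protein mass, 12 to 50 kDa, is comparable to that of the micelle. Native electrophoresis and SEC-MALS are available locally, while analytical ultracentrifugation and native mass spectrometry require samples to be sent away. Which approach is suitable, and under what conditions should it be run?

I would send it for sedimentation equilibrium analytical ultracentrifugation, with the detergent density matched. The complex stays at a concentration where it is stable, and matching removes the micelle's contribution to the buoyant mass.

First, follow the pigment spectrum through a small dilution series at fixed detergent concentration to locate the dissociation range. If the complex tolerates them, C8E5 is nearly neutrally buoyant in ordinary buffer, while C14 betaine and DPC can be matched with D2O. Octyl glucoside and DDM are denser than D2O, so they need a denser solvent or an explicit correction for bound detergent. Keep the detergent that preserves assembly, and have the facility confirm its match point in your buffer.

Run three concentrations spanning partial to nearly complete assembly, for example 110 µL each at 0.2, 0.5 and 1 mg/mL, using about 0.2 mg altogether. Include 50 to 150 mM salt if tolerated, and use the temperature that favours assembly. If yours is an engineered LH1-type complex, even 50 mM may suppress assembly, so check an aliquot's spectrum with and without salt first, and use less if the assembled band falls. Try 20,000, 30,000 and 40,000 rpm, allowing roughly a day each, until successive scans overlap. Scan pigment wavelengths giving starting absorbances of 0.2 to 0.6, using band flanks or short paths as needed. Fit globally to single-species and association models, including pigment in the mass and partial specific volume and correcting for deuterium exchange. Send matched buffer, protect from light and oxygen, and compare spectra before and after.

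SEC-MALS is the better choice only if the complex survives roughly tenfold dilution for the length of a run. It needs detergent in the eluent and conjugate analysis using UV and refractive index, with pigment absorbance accounted for. Native electrophoresis is useful for comparing variants, but detergent distorts apparent masses too much to count subunits. Native mass spectrometry is the fallback if the sample cannot last several days or you need exact pigment stoichiometry, although removing the micelle can break weak complexes.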